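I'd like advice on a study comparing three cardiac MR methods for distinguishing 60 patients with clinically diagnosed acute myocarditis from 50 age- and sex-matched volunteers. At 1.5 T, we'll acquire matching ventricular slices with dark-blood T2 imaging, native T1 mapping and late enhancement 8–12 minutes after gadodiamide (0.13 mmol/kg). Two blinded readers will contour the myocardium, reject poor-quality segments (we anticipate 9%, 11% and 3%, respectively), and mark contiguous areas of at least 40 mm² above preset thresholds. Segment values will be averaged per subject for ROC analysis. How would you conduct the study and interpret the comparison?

The rejection rates stand out, because T1 and T2 lose three to four times as many segments as late enhancement, and discarding difficult images could flatter them. However, your unit of analysis is the subject. With 16 segments, you would lose on average about 1.4 per person for T2, 1.8 for T1 and 0.5 for late enhancement. Each average still rests on roughly 14 or more segments, and diagnostically difficult people stay in the analysis. To change the ranking materially, rejection would have to remove whole subjects or fall very differently on diseased and healthy tissue. Nothing here suggests that, and a gap of about one segment is unlikely to overturn a clear difference between methods. Keep the exclusions and report them by method and group.

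Scan patients promptly and record the interval from symptom onset, since oedema fades over weeks. Acquire T2 and native T1 before contrast, and fix the quality criteria and thresholds beforehand, using a T1 normal range specific to your scanner and sequence. Have the readers assess each method separately in random order, and report their agreement.

For each subject, calculate mean T1, the myocardial to skeletal muscle T2 signal ratio, and the percentage of abnormal myocardium by each method, naming one primary measure per method. Compare the areas under the ROC curves with paired DeLong tests, allowing for three comparisons, and give sensitivity and specificity at the preset thresholds. Their 95% confidence intervals will be roughly ten percentage points either way, so close results won't establish a ranking.

Native T1 will probably be sensitive because it responds to both oedema and necrosis. Late enhancement should be highly specific but can miss oedema alone, while dark-blood T2 is likely to be less sensitive than T1. A clear advantage can be read as better discrimination of clinically diagnosed myocarditis from health.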